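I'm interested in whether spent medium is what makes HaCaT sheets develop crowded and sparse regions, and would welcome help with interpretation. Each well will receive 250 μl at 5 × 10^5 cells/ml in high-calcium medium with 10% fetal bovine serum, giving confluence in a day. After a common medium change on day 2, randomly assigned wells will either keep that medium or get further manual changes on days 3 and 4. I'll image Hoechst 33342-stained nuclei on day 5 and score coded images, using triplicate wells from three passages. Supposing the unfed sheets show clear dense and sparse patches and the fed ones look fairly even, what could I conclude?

Only the fed wells get pipetted on days 3 and 4, so it is worth asking whether handling itself could even out the sheet. To do that, it would have to shift cells from crowded regions into sparse ones, or selectively strip the crowded ones. Confluent HaCaT cells in high calcium are firmly attached to the plate and joined by adherens junctions and desmosomes, and a few seconds of ordinary pipetting will not rearrange them. Rough handling would leave scrapes or peeled edges, making the sheet less even. Both groups also go through the day 2 change.

You could therefore conclude that leaving the sheets in spent medium promotes the dense and sparse pattern, and that replenishment prevents or reverses it by day 5. Random assignment, coded scoring and agreement across three passages would make that convincing. Spent medium here covers both the loss of serum factors or nutrients and the build-up of acid or secreted products. Adding back individual components would be the natural next step towards finding which change drives it.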